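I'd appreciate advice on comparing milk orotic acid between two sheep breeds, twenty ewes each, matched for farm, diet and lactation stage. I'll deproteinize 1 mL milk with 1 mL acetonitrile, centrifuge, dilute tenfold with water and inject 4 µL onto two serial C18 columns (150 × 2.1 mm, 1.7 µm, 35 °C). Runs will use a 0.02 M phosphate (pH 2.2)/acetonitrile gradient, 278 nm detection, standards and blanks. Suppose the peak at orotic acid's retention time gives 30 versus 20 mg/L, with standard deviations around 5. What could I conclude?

Orotic acid elutes early on C18, so the main question is whether another polar compound could supply the 10 mg/L difference. That difference is about 0.06 mM, which, at an absorptivity of roughly 7,000 per molar per centimetre, represents 0.45 absorbance units before dilution. Citrate is far more abundant, at roughly 10 mM, but barely absorbs at 278 nm. Even a generous absorptivity of 1 gives only 0.01 units, and lactate and acetate in fresh milk contribute less. Uric acid does absorb here, but is normally separable under these conditions, as a standard injection would confirm.

Overloading is also unlikely. Twentyfold overall dilution leaves 1–1.5 mg/L, or 4–6 ng per injection, well within column and detector capacity. The 4 µL of 5% acetonitrile is under 1% of the roughly 0.6 mL void volume, so peak distortion should be slight.

The result would support a real breed difference under these farm, diet and lactation conditions. The first breed averages 10 mg/L, or 50%, more milk orotic acid, with a standard error of about 1.6 mg/L and a 95% confidence interval of roughly 7–13 mg/L (p < 0.001). This describes concentration, and comparing daily secretion would also require milk yields.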